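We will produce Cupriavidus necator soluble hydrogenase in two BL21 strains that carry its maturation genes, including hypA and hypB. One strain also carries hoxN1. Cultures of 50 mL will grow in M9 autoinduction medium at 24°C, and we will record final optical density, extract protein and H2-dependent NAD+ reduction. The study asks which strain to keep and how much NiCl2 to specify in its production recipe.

Each strain will be tested across 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, with three independent cultures per dose. A single generous dose could conceal the permease's advantage, because 25–100 µM can depress both activity and growth when HoxN1 is present.

All cultures will be harvested at 37 hours and lysed under argon with 50 mM succinate. Assays will include 5 µM NADH. We will compute U/mg as (ΔA340/min × mL assayed)/(6.22 × cm path × mg protein).

We will plot individual activities and densities against dose, select each strain's lowest dose that matches its maximum within replicate scatter, and compare the strains at those doses. We expect 1 µM to suffice for both, with HoxN1 giving a two- to threefold benefit that additional nickel cannot replace. Uniformly poor activity will prompt checks of induction, harvest timing and lysis.

Our curves will override these expectations, since the evidence is limited and inconsistent across laboratories. The chosen dose will not be transferred to IPTG-induced regulatory hydrogenase, which for unknown reasons can benefit from 100 µM.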